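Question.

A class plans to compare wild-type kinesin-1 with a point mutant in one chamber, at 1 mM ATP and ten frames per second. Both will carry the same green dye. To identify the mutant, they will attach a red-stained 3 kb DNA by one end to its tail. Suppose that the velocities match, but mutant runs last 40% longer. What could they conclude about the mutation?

Model answer.

The groups differ in their identifying label as well as in the property under test. A large label can alter its carrier's interactions even when placed away from the working surface. Similarly, a dye can make a peptide insoluble, for unknown reasons, without being near its binding motif.

Here the DNA is the label, and it accompanies only the mutant. Its known tendency is to lengthen runs, so the class could credit a neutral mutation with reducing detachment. Matching velocities argue against significant drag, but say nothing about escape from the microtubule.

They could conclude nothing yet about the mutation. Free DNA of this size can by itself extend kinesin-1 runs by roughly 35–50%, although that estimate is imprecise. The likely explanation is that a slowly diffusing motor rebinds before its departure is visible. If this happens at a fraction p of would-be escapes, duration rises by 1/(1 − p), so a p near 0.3 would explain everything. They should measure both motors with and without DNA, apply the same minimum duration throughout, and judge the mutation from the DNA-free pair.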